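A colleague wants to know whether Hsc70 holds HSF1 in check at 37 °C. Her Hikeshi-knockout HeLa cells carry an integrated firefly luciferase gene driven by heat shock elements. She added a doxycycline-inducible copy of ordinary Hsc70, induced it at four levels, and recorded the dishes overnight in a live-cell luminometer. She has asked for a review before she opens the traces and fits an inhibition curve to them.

The traces may well climb with induction, even if Hsc70 does repress HSF1. Hikeshi carries Hsc70 into the nucleus, where most HSF1 resides, and making more cargo does not replace the carrier. The induced protein collects mainly in the cytoplasm with firefly luciferase, an unstable client. Because light is roughly proportional to synthesis rate times active enzyme lifetime, a chaperone that prolongs that lifetime can brighten a dish without changing transcription. Continuous recording does not separate the two factors.

The first step below matters most.

1. Induce Hsc70 fused to a classical nuclear localization signal, which enters through importin-α/β without Hikeshi. Restore Hikeshi in other dishes as an independent rescue.
2. Run matched untargeted and export-tagged Hsc70 over the same expression range, and image where each accumulates.
3. Express cytoplasmic or nuclear firefly luciferase constitutively, with and without chaperone induction. Give half the dishes 25 μg/ml cycloheximide for two hours, and calculate retention as treated divided by untreated luminescence.
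4. At every doxycycline dose, divide reporter light by light from parallel dishes expressing the same luciferase variant constitutively. Another enzyme may have different chaperone needs.
5. Measure HSPA1A, DNAJB1 and HSPH1 by qPCR, and knock down HSF1 to confirm that their expression depends on it.

She can conclude repression if light and transcripts both decline. Brighter dishes with better retention and steady transcripts point to a stabilized enzyme, while rising transcripts would suggest real HSF1 activation.

The evidence for the climb is narrow, coming from transiently expressed GFP fusions in one knockout cell type, and stabilization remains an untested explanation. Steps 2, 3 and 5 will show what holds in her inducible line. She should not assume the same direction during heat shock, with normal import or with another reporter enzyme.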